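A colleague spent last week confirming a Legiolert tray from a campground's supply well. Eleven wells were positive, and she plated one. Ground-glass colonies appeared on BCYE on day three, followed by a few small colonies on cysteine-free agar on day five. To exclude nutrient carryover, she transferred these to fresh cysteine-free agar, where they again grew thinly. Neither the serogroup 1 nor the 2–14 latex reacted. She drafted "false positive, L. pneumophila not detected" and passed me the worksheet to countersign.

I would change the entry to "presumptive L. pneumophila, identification pending." Her two results look like independent grounds for rejection, but some environmental L. pneumophila both grow weakly without cysteine and fail to agglutinate. That growth persists on subculture, so her carryover check cannot decide identity. With typical colonies, the tray needs a species-level test.

She should centrifuge 1 mL of positive well fluid at 13,000 × g for two minutes, resuspend the pellet in 200 µL of water, and heat it at 95°C for ten minutes. Then 1 µL goes into a 10 µL mip qPCR. Alternatively, she can run a colony in duplicate by MALDI-MS, requiring at least one score above 2.00 and treating "no identification" as inconclusive.

If either method identifies L. pneumophila, she should report it as confirmed and note the atypical reactions. Otherwise, she should test other positive wells and any positive dilution trays. I would countersign a false positive only after those also failed, ideally with MALDI-MS naming the organism responsible.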